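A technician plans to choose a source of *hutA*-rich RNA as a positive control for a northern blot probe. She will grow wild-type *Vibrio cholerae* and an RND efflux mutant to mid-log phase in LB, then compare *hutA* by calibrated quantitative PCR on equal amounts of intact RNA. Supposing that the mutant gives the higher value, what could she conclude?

A familiar indicator is being compared across genotypes, and a genotype can change an indicator's production without changing what it usually indicates. Gut organoids from microbially colonized animals, for example, can look poor at exporting a dye, possibly because they activate more of it.

That kind of effect is expected here. The stress regulator CpxR raises *hutA* in this mutant while other Fur targets stay unchanged. A claim of iron starvation would need those targets and a *cpxR* deletion, since added iron also quiets Cpx.

Her question, however, concerns the transcript itself, and a probe binds it equally well whichever regulator induced it. She can conclude that the mutant preparation contains more *hutA* RNA and use it as her positive control, with no further strains or genes.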